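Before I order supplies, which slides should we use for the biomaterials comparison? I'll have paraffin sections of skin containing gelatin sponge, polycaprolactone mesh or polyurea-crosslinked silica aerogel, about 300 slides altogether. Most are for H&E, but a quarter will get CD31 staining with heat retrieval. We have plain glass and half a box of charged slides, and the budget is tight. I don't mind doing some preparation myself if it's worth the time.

I'd buy enough charged slides for the CD31 work, about 100 including controls and repeats, and coat your plain glass for H&E. Use egg albumin for the aerogel, which readily washes off poly-L-lysine, silane and charged slides. An afternoon's coating is worthwhile.

- For aerogel H&E, mix equal parts egg white and glycerol, filter, and smear very thinly on clean slides. Confirm retention on a few sections before coating everything.
- For sponge and mesh, dip clean slides in 0.01% poly-L-lysine for 5 minutes and dry overnight. If those lift, chrome alum gelatin grips well for H&E, but it can stain pink behind your gelatin sponge and is unreliable in heat retrieval.
- If charged slides are unaffordable, coating with 2% APES in acetone suits both stains for sponge and mesh, but needs a fume hood.

Use your half box to test retrieval on all three materials before ordering. Include albumin slides for the aerogel, though they may lift or give background. If neither holds it, score CD31 in the surrounding tissue only. Dry sections overnight at 37 °C, and expect empty outlines where polycaprolactone was, since it melts near 60 °C and xylene can dissolve it.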